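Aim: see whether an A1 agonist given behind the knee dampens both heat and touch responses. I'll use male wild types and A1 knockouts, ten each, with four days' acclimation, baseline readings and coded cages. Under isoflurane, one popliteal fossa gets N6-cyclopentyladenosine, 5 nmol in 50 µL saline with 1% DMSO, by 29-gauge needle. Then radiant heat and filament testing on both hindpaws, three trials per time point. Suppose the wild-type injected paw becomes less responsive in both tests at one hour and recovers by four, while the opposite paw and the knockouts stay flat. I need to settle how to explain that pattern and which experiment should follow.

Let's start with what these tests assume. Radiant heat and filament testing were worked out largely in rats with working legs and normal skin temperature, while the popliteal block comes from limbs big enough to hold an injection in place. We have a mouse, where 50 µL will flood the fossa, bathe the sciatic branches and reach neighbouring muscle.

So could the drug be acting throughout the body? Our 5 nmol is about 1.7 µg, or roughly 0.07 mg/kg, near the range where this agonist starts to cause sedation and cooling. But a systemic effect large enough to explain our result should move the opposite paw too, and that stays flat. Likewise, pressure, needle injury, DMSO and isoflurane should affect the knockouts, and they don't.

Could the leg simply be slow to move? Both readouts need a withdrawal, and A1 receptors can reduce transmitter release at motor terminals. However, neuromuscular transmission has a large safety margin, so we would need substantial inhibition to cause weakness. That is less likely than a sensory effect, and we can check toe spread and grip at one hour.

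We can therefore read the pattern as local, reversible, A1-dependent dampening of heat and mechanical responses, with recovery as the drug clears. The likeliest explanation is Gi-coupled inhibition of sensory fibres passing behind the knee, although a global knockout cannot identify the responsible cell, and filament withdrawal doesn't establish loss of gentle touch. Next, we should delete A1 selectively in sensory neurons, for example with Advillin-Cre, and repeat the injection alongside floxed littermates, vehicle and that motor check. If the effect disappears, we have located the receptor on the afferents. If it persists despite confirmed deletion, we should look to other local cells.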